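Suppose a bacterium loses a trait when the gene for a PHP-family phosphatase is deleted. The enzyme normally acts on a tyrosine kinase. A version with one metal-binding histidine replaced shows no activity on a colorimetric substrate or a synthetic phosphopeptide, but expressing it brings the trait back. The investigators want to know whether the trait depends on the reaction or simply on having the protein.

1. Does rescue exclude a need for catalysis?

No. A mutant that fails on artificial substrates may still dephosphorylate the kinase.

2. How should inactivity be established?

Incubate mutants, including a catalytic arginine substitution, with phosphorylated kinase. Require phosphotyrosine per unit of kinase to remain at the no-enzyme level after a long reaction in which wild type removes it.

3. How is complementation then interpreted?

With a validated, folded, normally expressed mutant, failed rescue suggests that catalysis is needed. Rescue despite persistent kinase hyperphosphorylation favors a noncatalytic function.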